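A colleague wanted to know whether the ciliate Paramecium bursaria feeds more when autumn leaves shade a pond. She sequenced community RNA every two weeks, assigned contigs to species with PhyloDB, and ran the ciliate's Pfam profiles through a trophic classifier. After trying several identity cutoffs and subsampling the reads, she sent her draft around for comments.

Her checks all inherit the same reference gaps. Transcripts without a close match drop out of the bin and appear unexpressed, so the database itself may decide whether a switch appears. She should repeat the binning with EukProt at identical settings, checking that it covers the ciliate from different source transcriptomes, and classify again. She should also compare photosynthetic and digestive pathway expression within each bin over time. A predicted shift belongs in the draft only if both databases and the pathways support it. One found with a single database remains unresolved.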